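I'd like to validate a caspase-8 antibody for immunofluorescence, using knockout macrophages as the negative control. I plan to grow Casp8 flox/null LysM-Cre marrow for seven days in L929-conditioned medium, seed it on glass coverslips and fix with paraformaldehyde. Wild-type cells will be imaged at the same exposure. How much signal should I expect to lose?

Your control has to multiply while acquiring a harmful change, and populations in that position drift towards their unaltered members. Gene editing with polyethylenimine is similar: the edited share can shrink, probably because those cells got the most toxic reagent and their neighbours outgrow them.

In your marrow, one excision removes all caspase-8, possibly while progenitors still require it. The survivors may be cells that kept their floxed copy. You could therefore see substantial staining in nearly every cell, and reject a perfectly specific antibody.

Make the control from Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, with Cre-negative littermates as positives. This can give deleted macrophages without any necroptosis blocker, perhaps because losing both copies takes longer. The donor and medium changes haven't been tested apart, so make both. Since other groups' results are mixed, establish deletion in a sister well on day 7, by PCR and by immunoblot with an already validated antibody, before judging the new one.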